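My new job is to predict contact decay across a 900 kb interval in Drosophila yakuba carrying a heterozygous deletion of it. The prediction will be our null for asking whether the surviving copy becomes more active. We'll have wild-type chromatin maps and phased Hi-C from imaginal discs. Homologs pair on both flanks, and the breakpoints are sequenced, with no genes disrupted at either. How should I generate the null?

Uncertain boundaries could mix one-copy and two-copy bins, but sequenced breakpoints let me exclude the edges cleanly.

What gives me pause is that I'm predicting the behaviour of a survivor from data collected while its counterpart was there. If the two were touching, each may have been shaping the other. Arithmetic on the old measurements would preserve a shape that might no longer exist.

For me, that arithmetic would be keeping one haplotype's cis reads, which gives a steeper curve. Yet simulated fly chromosomes decay more slowly once unpaired, with their states untouched, probably because a fibre on its own is more flexible and reaches distant sites relatively more often. With too steep a null, I could announce activation where there was none. I can only suspect this here, since the prediction comes from a whole chromosome in another species, and my interval is held at both ends.

So I need a pairing control with this geometry, on top of matched coverage. I'll build self-avoiding, semiflexible chains of 10 kb beads with wild-type states. For the reference, I'll tether about 100% of active, 75% of Polycomb and 50% of other beads. For the deletion, I'll remove the interval from one copy, keep the flanks tethered, and rerun the dynamics so that the other copy can refold. I'll count contacts within 160 nm over a few hundred trajectories and fit 50–375 kb, if that looks linear. The simulated slope change will be my null, which I'll compare with the measured change state by state.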